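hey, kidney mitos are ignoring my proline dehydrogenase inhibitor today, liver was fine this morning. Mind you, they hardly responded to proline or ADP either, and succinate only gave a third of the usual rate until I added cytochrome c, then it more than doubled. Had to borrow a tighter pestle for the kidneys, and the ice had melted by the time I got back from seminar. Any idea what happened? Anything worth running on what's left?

Your kidney mitos are most likely damaged, and the inhibitor stock is probably fine, given that it worked on liver. More than doubling with cytochrome c means leaky outer membranes, as a good prep usually gains under about 15%. The tight pestle is my first suspect, with warming making it worse. With hardly any proline respiration, there was nothing to inhibit.

One more run is worthwhile. Start with 10 µM cytochrome c, ADP and your usual malate, add 10 mM proline, then the inhibitor once the slope is steady, and finish with succinate. If a proline rate appears and the drug removes it, you have qualitative evidence that it works in kidney. If only succinate works, you've probably also lost matrix NAD or enzyme activity, and I'd stop there. Either way, keep today's kidney rates out of your dataset.

Freeze the rest for a proline dehydrogenase blot, just to confirm the enzyme is there. Citrate synthase in the supernatant of an aliquot spun before freezing would tell you whether the inner membranes broke too.

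Next time, remove the capsule, mince finely and use the loose pestle, or just three or four gentle strokes with the tight one. Keep the suspension concentrated in a lidded ice bucket in the cold room, and check the ADP and cytochrome c responses before starting on inhibitors. If a good proline rate still resists and your drug is S-5-oxo-2-tetrahydrofurancarboxylic acid, try 10 mM tetrahydro-2-furoic acid (THFA). In mouse mitos, S-5-oxo can inhibit proline respiration in liver yet barely touch kidney, whereas THFA works in both.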